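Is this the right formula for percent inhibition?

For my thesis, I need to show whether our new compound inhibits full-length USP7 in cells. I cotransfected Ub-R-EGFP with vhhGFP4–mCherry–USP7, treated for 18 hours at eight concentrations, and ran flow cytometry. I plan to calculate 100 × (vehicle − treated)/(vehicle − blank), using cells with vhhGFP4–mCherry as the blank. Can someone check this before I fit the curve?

Best answer: The arithmetic is fine, but it assumes that complete inhibition brings EGFP down to your blank. With ordinary vhhGFP4, a USP7 fusion can preserve almost all the signal while cutting no ubiquitin at all. An excellent inhibitor could score near zero. The proper blank is a catalytically dead fusion, but that would probably shrink your denominator to little more than noise.

You need a weaker tether. Make R35Q in the nanobody, checking that you have the arginine right before the conserved framework 2 tryptophan. Expect stabilization by the nanobody alone to fall by tens of times, while active rescue roughly halves. E103Q is another option, but the double mutant recruits too poorly.

Compare active USP7, dead USP7 and no enzyme at equal mCherry levels. Keep the nanobody that gives a strong signal and the widest gap between active and dead, and check that FT671 dims it. Do this carefully, because the supporting evidence comes from truncated enzymes and yours is full length.

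Then make stable pools, repeat your 18-hour titration, and fit EGFP as a fraction of untreated cells to get the IC50.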